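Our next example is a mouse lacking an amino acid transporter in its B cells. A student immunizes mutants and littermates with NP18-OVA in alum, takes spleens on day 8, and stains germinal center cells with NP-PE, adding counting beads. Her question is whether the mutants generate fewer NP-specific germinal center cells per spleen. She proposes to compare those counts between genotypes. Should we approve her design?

You will remember that heavy haptenation causes trouble when we ask how specificities compete. NP wins so completely that a further gain is invisible, and we then need lighter conjugates and probes for both targets. But listen to her question. She wants the size of the NP response, and a dense conjugate gives her a strong response in which a loss is easy to see. So we approve it. She should keep NP18-OVA, calculate NP-binding germinal center cells per spleen, and compare the genotypes with each mouse as one observation.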